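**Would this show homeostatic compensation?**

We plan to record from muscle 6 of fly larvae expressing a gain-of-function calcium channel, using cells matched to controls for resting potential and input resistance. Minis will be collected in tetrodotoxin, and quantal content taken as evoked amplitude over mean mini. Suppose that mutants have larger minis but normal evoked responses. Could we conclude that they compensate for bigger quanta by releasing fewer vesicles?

**Best answer**

Most people would ask whether the muscle's electrical properties magnify the minis, but your matching covers that.

I would question the assumption that one observed event contains one unit. Whenever units can arrive joined, each looks too big and the tally comes out too small. In DNA cloning, two unrelated inserts can share one circle, and because short-read assembly merges the identical vector copies between them, they pass for a single stretch of genome.

Your overexcitable terminals probably release several vesicles in some minis. That would enlarge your divisor and shrink quantal content, producing both halves of your compensation story from one error.

So you couldn't conclude it yet. In such mutants, minis can stay inflated even after tetrodotoxin or calcium removal abolishes the giant events. Measure the quantum from evoked responses instead. Without tetrodotoxin, lower calcium from about 0.14 mM, separately for each genotype, until roughly 80% of stimuli fail. Collect about 100 successes, and take the centre of the first amplitude peak above the failures. If that peak stays larger in mutants as calcium falls further, bigger quanta are plausible. If it matches controls, recalculate quantal content with it before claiming any compensation.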